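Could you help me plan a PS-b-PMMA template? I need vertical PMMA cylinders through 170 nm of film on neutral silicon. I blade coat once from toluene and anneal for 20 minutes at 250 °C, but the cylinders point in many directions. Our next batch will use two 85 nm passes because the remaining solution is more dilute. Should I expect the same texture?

You may get a different one, because each coat apparently orders before the boundary heals, and that orientation can survive your whole anneal. Base your prediction on an annealed 85 nm film. If its cylinders are vertical, and your two passes give roughly additive thicknesses, expect both layers to order vertically, register and fuse. Separate early ordering is inferred, and layering does not favor vertical order in every polymer. Confirm the prediction by comparing cross-sections of the double coat and your 170 nm single coat after identical heating.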